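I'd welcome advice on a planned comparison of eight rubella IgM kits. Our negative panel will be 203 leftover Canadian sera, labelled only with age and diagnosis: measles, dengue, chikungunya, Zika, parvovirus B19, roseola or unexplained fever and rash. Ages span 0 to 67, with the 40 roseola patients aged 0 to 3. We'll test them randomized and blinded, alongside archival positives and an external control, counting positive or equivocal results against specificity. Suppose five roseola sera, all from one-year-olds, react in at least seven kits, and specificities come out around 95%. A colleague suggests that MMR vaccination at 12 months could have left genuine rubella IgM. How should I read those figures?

A diagnosis of roseola does not establish that a serum lacks rubella IgM. Canadian children ordinarily receive their first rubella-containing vaccine at about 12 months. Nearly all respond, with IgM appearing at roughly two weeks and commonly lasting one to two months, sometimes longer.

The numbers fit. If roughly 15 to 20 of the 40 roseola patients are one-year-olds, and IgM is detectable for one or two months of that year, about one to three would be positive by timing alone. Vaccination can itself cause fever and rash that prompt a blood test, enriching the panel further, so five is quite plausible.

The competing explanation is nonspecific IgM provoked by the roseola infection. That can occur, but it would tend to vary with antigen preparation and assay format, and need not be confined to one-year-olds. Roseola does peak near that age, so the clustering is not proof. Together with agreement across at least seven kits, however, it favours genuine antibody. Wild rubella is very unlikely given its elimination in Canada.

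The effect is large relative to the errors being measured. A specificity of 95% means about ten reactive sera among 203, so these five account for about half. Removing them gives 193/198, or about 97.5%. Within the roseola group they alone create an apparent false-positive rate of 12.5%. Rankings would change little, although a kit that missed genuine IgM would be wrongly rewarded.

The 95% figures are therefore probably underestimates by about 2.5 percentage points, and should not be taken as evidence of roseola cross-reactivity. Age and diagnosis alone cannot confirm vaccination, and low IgG avidity would support a recent primary response without identifying its source. Report the full panel alongside an analysis excluding all children in the first-dose age range, whatever their results, and prefer older or documented unvaccinated patients for replacement sera.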